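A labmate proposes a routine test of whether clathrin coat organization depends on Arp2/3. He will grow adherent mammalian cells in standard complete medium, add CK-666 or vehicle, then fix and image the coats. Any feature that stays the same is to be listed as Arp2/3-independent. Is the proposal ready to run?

Normal-looking coats arise either when branched actin is dispensable or when enough survives to support them. In mammalian cultures with 2–10% serum, much can survive CK-666, so his list could mix both cases. He should start with about 18 hours in 0.1% serum, then 4 hours of 200 µM drug in equally low serum, starving the DMSO controls alike. This inhibits strongly, though incompletely, in U2OS, PtK2 and HeLa. Whatever his line, he should score coats touching branches in platinum replicas. Approve the plan with substantial branch loss required for every "independent" entry.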